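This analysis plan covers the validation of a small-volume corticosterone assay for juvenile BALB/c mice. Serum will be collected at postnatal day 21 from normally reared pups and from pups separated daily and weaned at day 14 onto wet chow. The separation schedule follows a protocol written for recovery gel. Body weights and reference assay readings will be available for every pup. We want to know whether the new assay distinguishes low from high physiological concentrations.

We will not assume that separated pups supply high samples. Low-protein, vitamin-free gel alone can lower weight and raise corticosterone, possibly through malnutrition, whereas wet chow can leave both near normal. Even a discounted gel effect is therefore an unsafe expectation. Because this evidence comes from C57BL/6J mice, we will first compare several chow-fed separated litters with several control litters, using litter means from the reference assay. If the difference is near zero, we will obtain high samples another way. Similar group values will not count as assay failure.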